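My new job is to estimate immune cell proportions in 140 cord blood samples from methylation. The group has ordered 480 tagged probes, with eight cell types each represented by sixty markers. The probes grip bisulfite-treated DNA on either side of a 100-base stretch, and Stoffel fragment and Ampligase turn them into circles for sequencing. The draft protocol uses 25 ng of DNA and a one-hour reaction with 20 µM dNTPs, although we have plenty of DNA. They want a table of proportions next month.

Those proportions depend on capturing markers for every cell type, and the 20 µM worries me. It looks sensible by Km, yet in this reaction generous dNTPs can leave mostly empty or chimeric circles. I could get a concentrated library with almost nothing to deconvolve.

I'll redraft the fill at 50 nM for 16 hours at 50 °C, and raise the input to 100 ng because scant DNA costs coverage. Other groups have had mixed experiences, so I need my own check: all 480 probes at 5, 50 and 500 nM, at 50 and 53 °C, with every library sequenced.

I'll count reads with fewer than five bases between the arms as empty, and set aside unrelated reads and swapped arms. From the conditions with plenty of true inserts, I'll pick whichever gets the most markers to 20 reads.

With an unbalanced pool, perhaps 240 markers will survive, so I must confirm that each cell type remains distinguishable. If essential markers fail, I'll propose multiplex amplicons. Only after collapsing tags and checking methylation against an independent assay will I estimate proportions.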